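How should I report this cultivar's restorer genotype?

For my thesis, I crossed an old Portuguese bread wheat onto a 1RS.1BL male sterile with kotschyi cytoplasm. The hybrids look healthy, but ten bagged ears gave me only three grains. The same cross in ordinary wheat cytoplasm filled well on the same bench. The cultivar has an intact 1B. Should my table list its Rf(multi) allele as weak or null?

Neither is justified yet. Wheats with working Rf(multi) sometimes give barren F1s, and your control only shows that the cytoplasm is involved. Put pollen from the 1RS.1BL maintainer on your sterile hybrids. Genotype the offspring, keep the half carrying intact 1B, and bag them alongside a known one-copy restorer. They still have just one 1BS, yet will probably set a normal 2 or so grains per spikelet, meaning the allele works. That expectation rests on little evidence, so if they stay sterile, backcross again and try another tester before writing "nonrestoring".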